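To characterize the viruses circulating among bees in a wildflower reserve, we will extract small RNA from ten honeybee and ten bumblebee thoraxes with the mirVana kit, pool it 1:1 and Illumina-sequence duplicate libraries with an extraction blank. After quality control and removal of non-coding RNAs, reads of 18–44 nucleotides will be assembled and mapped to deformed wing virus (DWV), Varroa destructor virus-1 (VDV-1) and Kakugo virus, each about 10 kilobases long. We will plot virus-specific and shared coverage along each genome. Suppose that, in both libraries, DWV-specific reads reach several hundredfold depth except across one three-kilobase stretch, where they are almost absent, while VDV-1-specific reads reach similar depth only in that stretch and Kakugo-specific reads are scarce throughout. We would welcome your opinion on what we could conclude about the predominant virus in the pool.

Let's draw the genome as a line with two coverage traces above it. The DWV trace runs high, drops for three kilobases and recovers, while the VDV-1 trace rises exactly in that gap. If we had two intact viruses at comparable abundance, we would expect specific reads from both along the whole length, wherever their sequences differ.

Could uneven small RNA coverage draw this picture? Dicer preferences and ligation bias do make reproducible peaks and troughs, but mostly over tens of bases. Here they would have to erase three kilobases of one virus and the complementary seven of the other, which is implausible. Nor can the gap simply be a region where the references are indistinguishable, because those reads would land in our shared trace, and we see VDV-1-specific reads there.

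Could pooling have created it? Mixing a DWV-infected bee with a VDV-1-infected bee adds two full-length traces together and cannot remove part of either. We would need a deleted DWV plus a separate VDV-1 fragment that happened to fill the gap at matching depth, which is far more contrived than one genome. An assembler can produce chimeric contigs, but our pattern comes from the mapped reads themselves.

So, assuming a clean blank, we would conclude that the predominant virus of this group in the small RNA pool is most likely a DWV/VDV-1 recombinant, with a DWV backbone and about three kilobases derived from VDV-1. The breakpoints lie near where the traces switch. Intact parental viruses are at most minor contributors, and the scarce Kakugo reads give little evidence of a separate infection, given its close similarity to DWV. We would confirm the linkage by RT-PCR and Sanger sequencing across both junctions. Running that on individual bees would also tell us which species carries it and how widely, since one heavily infected bee could dominate our pool.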